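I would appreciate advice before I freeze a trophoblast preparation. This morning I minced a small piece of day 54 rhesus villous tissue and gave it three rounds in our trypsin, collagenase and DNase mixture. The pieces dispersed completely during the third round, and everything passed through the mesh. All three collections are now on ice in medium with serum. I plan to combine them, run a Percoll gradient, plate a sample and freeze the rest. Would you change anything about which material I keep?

The usual approach is to pool the first three digests and stop, and its flaw is that good cells may be thrown away with the undigested tissue. That matters when early rhesus villi are treated with mild trypsin alone. The fragments persist, and later rounds can release far more trophoblasts, at higher purity, than the opening ones.

Your pieces dispersed completely and left nothing on the mesh. Whatever cells survived are already in your three tubes, and a fourth round would have nothing to act on. Go ahead and combine them.

Pellet the pool, spin it on a 30%/65% Percoll step gradient for 20 minutes, and wash the interface cells. Check viability, plate a sample on collagen, and freeze the remainder in 10% DMSO.

After 24 hours, stain the sample for cytokeratin 7, vimentin and nuclei. Report purity as the percentage of all cells that have cytokeratin 7 and lack vimentin, aiming for at least 90%. Complete dispersal releases the stromal cores too, so get that number before using the vials.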